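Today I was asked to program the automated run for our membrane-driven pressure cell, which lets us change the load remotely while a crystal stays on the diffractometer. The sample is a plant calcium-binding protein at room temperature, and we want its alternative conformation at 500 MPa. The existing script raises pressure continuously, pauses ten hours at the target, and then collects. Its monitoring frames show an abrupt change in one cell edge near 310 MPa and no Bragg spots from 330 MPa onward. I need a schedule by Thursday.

The pause is what I need to move. At present it begins after the crystal has lost its order. The likely cause is that the ramp produces a jumble of conformers faster than the lattice can change cooperatively, and driving the anvils with gas does nothing to prevent that.

My new script will take a fresh, stabilized crystal to 220 MPa, two-thirds of the failure pressure, and dwell there for 15 hours. I will verify from the old frames that volume is still decreasing linearly at that point. I must also disable the automatic abort on low spot counts, since a crystal that fades during the dwell may still be useful.

Afterward, the script will reread the sample pressure and add 50 MPa every ten minutes, an unvalidated but sensible rate, finishing at 500 MPa. Exposures will wait for steady pressure and lattice readings.

A very slow ramp would be easy to program, but it is not known to work as a substitute. Even the dwell has limited backing, so I will monitor diffraction throughout and reserve a crystal for a longer one.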